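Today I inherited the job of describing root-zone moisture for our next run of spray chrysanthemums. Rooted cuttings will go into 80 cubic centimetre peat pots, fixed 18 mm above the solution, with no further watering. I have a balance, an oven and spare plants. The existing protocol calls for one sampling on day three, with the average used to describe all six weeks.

The moisture in each pot will result from what its roots do in the gap. Until they cross, the peat loses water and may fall below 30% by volume. Afterwards, surface tension may pull them into a strand, and even three roots can wick enough to hold it above 70%. My day-three average could therefore be 40 points too low for many established pots.

I'll keep that sampling and add another after establishment. Each time, I'll note the gap and pot height, then sort pots by whether they have no roots in solution, separate roots, or a continuous wet strand. I must look before lifting anything, or I could make strands myself.

For samples from every group, percent water will be 100 × grams lost in the oven / 80. I'll present moisture, share of pots and plant weight by group and date.

I shouldn't claim that every pot ends up wet, as the evidence is only incidental. Parting the strands under a few spares will let me see whether they dry more than intact ones.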